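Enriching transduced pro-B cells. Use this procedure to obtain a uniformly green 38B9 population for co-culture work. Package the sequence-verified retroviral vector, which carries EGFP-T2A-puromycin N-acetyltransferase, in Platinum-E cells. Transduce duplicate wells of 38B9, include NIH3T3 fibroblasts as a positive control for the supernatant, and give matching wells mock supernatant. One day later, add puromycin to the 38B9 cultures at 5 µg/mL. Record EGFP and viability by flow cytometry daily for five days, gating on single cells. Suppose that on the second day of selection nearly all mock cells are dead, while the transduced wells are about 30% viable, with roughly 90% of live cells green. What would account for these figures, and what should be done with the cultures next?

The death of the mock cells shows that puromycin is killing unprotected 38B9 within two days. Untransduced cells in the transduced wells die on the same schedule, and because this is a suspension culture, they stay in the sample and lower its viability. EGFP and the resistance enzyme come from one transcript, so the survivors should be mostly green, as they are. The remaining 10% are probably still dying or express too little EGFP to cross the gate.

Could the low viability mean that the drug is also killing transduced cells? Some weak expressers may be lost, but partial transduction readily explains the figures, and such losses would not hinder the aim of a uniformly green population. The 30% is not an exact transduction rate, since survivors divide and dead cells fragment.

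Selection is working normally. Pellet the cells gently, resuspend them at their usual live-cell density in fresh medium with 5 µg/mL puromycin, and continue through day five. Once viability recovers and nearly all cells are green, expand them, freeze a stock and wash out the drug before co-culture.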